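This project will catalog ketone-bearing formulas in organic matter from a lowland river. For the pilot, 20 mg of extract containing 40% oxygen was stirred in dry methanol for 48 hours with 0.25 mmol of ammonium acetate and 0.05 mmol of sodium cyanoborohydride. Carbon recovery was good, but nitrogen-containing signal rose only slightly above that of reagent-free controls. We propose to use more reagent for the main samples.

We will increase the reagents as proposed. Weak labeling of natural organic matter can come from overdosing, but that concern arises at large excesses, around 50 equivalents of ammonium acetate and 10 of cyanoborohydride per sample oxygen. Our pilot contained 20 × 0.40 / 16 = 0.5 mmol of oxygen, so it received just 0.5 and 0.1 equivalents. That is one twentieth of the usual starting dose, and the ordinary reading of too little reagent applies.

Main samples will receive the standard 10 and 2 equivalents, which for 2 mg means 0.50 mmol of ammonium acetate followed after 30 minutes by 0.10 mmol of cyanoborohydride. Reactions will run for 48 hours in 1 mL of anhydrous methanol under argon, with replicate reagent-free controls. After evaporation, we will acidify to pH 2 in a fume hood, because hydrogen cyanide can evolve, and extract.

We will identify products by gains of 1.0316 Da per ketone relative to controls and report abundance as an approximate lower bound, noting that aldehydes also react.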